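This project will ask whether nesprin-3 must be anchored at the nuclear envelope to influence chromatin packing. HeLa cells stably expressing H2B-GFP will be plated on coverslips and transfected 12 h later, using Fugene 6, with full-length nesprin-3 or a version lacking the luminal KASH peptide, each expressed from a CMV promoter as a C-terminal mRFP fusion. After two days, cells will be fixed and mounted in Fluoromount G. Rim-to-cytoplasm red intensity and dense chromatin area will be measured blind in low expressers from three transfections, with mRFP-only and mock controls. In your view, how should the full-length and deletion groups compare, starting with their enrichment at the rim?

The mRFP is on the end of nesprin-3 that must remain free. SUN proteins bind the last residues of the KASH peptide, including its terminal carboxyl group, so adding a fluorescent protein there should block the interaction that retains nesprin-3 at the envelope.

I would therefore expect both constructs to show similarly poor rim enrichment, with signal in the endoplasmic reticulum or cytoplasm, even in low expressers. Dense chromatin area should also be similar between them, but that would say nothing about the need for anchoring, since neither is anchored. Both should be rebuilt with N-terminal mRFP, and rim enrichment of the full-length protein confirmed before chromatin is scored.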